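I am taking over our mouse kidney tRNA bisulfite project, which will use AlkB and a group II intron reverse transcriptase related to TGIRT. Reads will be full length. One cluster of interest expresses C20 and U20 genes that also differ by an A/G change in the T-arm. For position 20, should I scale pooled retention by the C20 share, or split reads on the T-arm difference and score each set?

Scaling is less work, but it treats part of a mixed population as perfectly silent. If that part produces even some false positives, I inherit them all and multiply them, and the rarer the intended target, the larger the multiplier.

With TGIRT, modified U20, probably acp3U, is often read as C despite AlkB. I can't assume the same rate for our enzyme or these mouse tRNAs, but I have reason to suspect it. If just a quarter of transcripts had C20, and a fifth of the others were misread, I would see 15% retention and scale it to 60%, with no methylation present.

I'll split the reads, since the U20 genes might be creating the signal that I would otherwise say they dilute. The A/G difference survives bisulfite and is independent of position 20. I'll add untreated and AlkB-only libraries, where AlkB-resistant C calls in the U20 set should reveal the problem if we have it. Only retention in the C20 set will count towards m5C. If retention is confined to the U20 set, I'll write "probable misincorporation at a modified uridine" and exclude the site.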